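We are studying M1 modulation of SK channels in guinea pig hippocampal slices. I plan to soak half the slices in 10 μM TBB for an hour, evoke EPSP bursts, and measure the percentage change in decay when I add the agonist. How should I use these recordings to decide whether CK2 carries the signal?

Comparing percentage slowing is customary, but TBB prolongs EPSPs itself, even with SK blocked. Normalizing hides that head start, so the agonist can look ineffective while still inhibiting SK.

Instead, voltage-clamp vehicle and TBB cells by perforated patch, with sodium and KCNQ currents blocked. Record depolarization-evoked tails at baseline, in agonist, then in 100 nM apamin. Calculate (I_agonist − I_apamin)/(I_baseline − I_apamin). If CK2 is required, TBB should raise this toward 1. Reports conflict, so check your tissue by washing on TBB alone and after apamin.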